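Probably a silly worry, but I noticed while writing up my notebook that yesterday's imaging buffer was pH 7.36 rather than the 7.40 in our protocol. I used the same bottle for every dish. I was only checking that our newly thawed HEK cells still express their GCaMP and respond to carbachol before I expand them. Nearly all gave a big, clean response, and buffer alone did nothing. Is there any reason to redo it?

No, there's no reason to redo it. A pH of 7.36 is well within the normal physiological range, and a difference of 0.04 is about what you can get from meter calibration or a few degrees of temperature change in HEPES buffer.

Your check also answered everything you needed it to:

- The cells still express working GCaMP, since nearly all gave a large signal.
- They respond to carbachol, and the flat buffer control shows that the addition itself wasn't responsible.
- Every dish saw the same bottle, so the pH couldn't have created differences between them.

GCaMP fluorescence is sensitive to pH, but such a small, constant offset outside the cells wouldn't produce a big response timed to carbachol.

Write the actual pH in your notebook and go ahead with the expansion. It's worth freezing a few vials at an early passage, while you know that the cells are responding well.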